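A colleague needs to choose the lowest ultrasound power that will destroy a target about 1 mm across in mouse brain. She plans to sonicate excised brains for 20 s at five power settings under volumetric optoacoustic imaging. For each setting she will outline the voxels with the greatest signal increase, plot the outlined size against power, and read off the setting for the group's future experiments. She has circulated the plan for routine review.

Base the sizes on interrupted heating curves before plotting anything against power. At 780 nm, the core's signal rises and then declines during sonication, and adjacent tissue can gain more. Her outlines could omit the core and select the wrong power.

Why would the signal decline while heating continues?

The cause is not established. Coagulation might increase scattering and keep light out, or cavitation or mechanical disruption might contribute. Nor is the turn known to mark the start of damage.

She should compute relative changes from a 10 s baseline median, discard voxels that decline from the start, and average in concentric focus-shaped shells. Exponential heating fits, restricted to sonication, then identify shells that rose above noise but have R² < 0.95. The outermost gives a coarse radius, often one shell short, which could push her chosen power too high.

Because laboratories' findings conflict, she should first check traces and calibrate that threshold against histology, including unsonicated and harmlessly warmed sites. I would approve the revised plan if downturns match lesions, and otherwise choose the power from sections.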